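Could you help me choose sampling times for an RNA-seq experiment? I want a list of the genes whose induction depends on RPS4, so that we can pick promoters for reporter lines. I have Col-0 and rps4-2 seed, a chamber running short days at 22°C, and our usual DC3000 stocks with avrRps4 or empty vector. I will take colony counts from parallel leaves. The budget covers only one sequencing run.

Settle the temperature before the sampling times. At 22°C, backup resistance, partly from Columbia's SNC1, can keep rps4-2 as resistant as Col-0, so your list could miss many RPS4 targets. Just two degrees warmer, the mutant can become fully susceptible.

Not every lab sees this, so first grow and infect both genotypes at 22°C and 24°C, counting both strains on days 0, 2 and 4. Look for the setting where avrRps4 still restricts growth in Col-0 but no longer does in the mutant. Collect your RNA there, most likely at 24°C.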